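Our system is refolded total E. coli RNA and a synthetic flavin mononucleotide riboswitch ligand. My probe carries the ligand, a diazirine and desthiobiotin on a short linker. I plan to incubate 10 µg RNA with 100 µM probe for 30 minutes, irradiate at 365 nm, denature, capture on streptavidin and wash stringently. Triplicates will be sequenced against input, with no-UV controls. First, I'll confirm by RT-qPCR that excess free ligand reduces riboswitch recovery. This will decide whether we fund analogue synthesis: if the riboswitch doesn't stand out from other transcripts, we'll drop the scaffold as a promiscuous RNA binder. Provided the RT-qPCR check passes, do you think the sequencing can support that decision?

The decision requires that a failure to stand out means the scaffold binds many RNAs. Several alternative explanations are already covered. Sequencing against input accounts for abundance, no-UV controls reveal bead binding and non-covalent carry-over, and denaturation with stringent washing removes RNAs captured through partners. Refolding may leave some riboswitch inactive, but a passing RT-qPCR check would indicate that enough folds to bind.

What remains is whether capture reflects binding equally for the riboswitch and its comparators. At 100 µM, a high-affinity pocket is probably long since saturated, while weak contacts and chance encounters continue to increase with concentration. The pocket contributes one site, with a crosslinking yield that may be low and depends on where the diazirine points. Other transcripts offer hundreds or thousands of nucleotides for incidental labelling, and a single crosslink captures the whole molecule. For illustration, a 1% yield at the pocket would be matched by background labelling of one nucleotide in 100,000 on a 1,000-nucleotide RNA.

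That background could come from the diazirine, linker or tag, and it needs UV, so the no-UV control will not remove it. Input normalisation does not correct for length or reactivity either. A selective ligand could thus leave the riboswitch unremarkable in the ranking.

The RT-qPCR check does not close this gap. It would show that riboswitch labelling can be competed, but says nothing about whether the other transcripts are labelled through ligand recognition. A selective scaffold on a reactive probe and a truly promiscuous scaffold could both pass the check and give the same flat sequencing result. Telling them apart requires competition to be measured on the other transcripts too, which is a modest extension of a condition already being prepared.

As designed, the sequencing cannot justify dropping the scaffold. I recommend adding triplicate libraries with excess free ligand and scoring each transcript by its loss of recovery. Include a fixed labelled RNA spike-in before capture, so that widespread competition is not normalised away. Fund the analogues if the riboswitch is among a few clearly competed transcripts, even if its enrichment over input is ordinary, and drop the scaffold as promiscuous only if many unrelated RNAs are competed comparably.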